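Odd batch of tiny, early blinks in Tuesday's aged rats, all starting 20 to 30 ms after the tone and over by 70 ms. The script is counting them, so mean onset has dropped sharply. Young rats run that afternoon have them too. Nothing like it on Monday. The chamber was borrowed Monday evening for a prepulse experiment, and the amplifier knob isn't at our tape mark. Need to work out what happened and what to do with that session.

These are almost certainly acoustic startle responses, because the tone was left louder after the prepulse experiment. A latency of 20 to 30 ms is too short for a conditioned blink, and their sudden appearance in both age groups points to the chamber.

Before touching the knob, photograph it and measure the tone at the rat's head position, so you know what Tuesday's animals heard. Then return it to the tape mark and measure again against your protocol level. If that reading is wrong, or the blinks persist, check whether the borrowers moved the speaker, changed the background noise or shortened the rise time. An abrupt onset promotes startle, and a 5 to 10 ms ramp is typical.

Rescore with the first 80 ms treated as a separate startle window, applying the same rule to every session and both ages. Make sure the script keeps searching after an early blink, so it catches any conditioned response that follows. Mean onset should move back toward Monday's value.

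Keep the session, flagged as a protocol deviation, and run the analysis with and without it, since a louder tone can alter real responses too, particularly if the groups differ in hearing. Don't repeat it, as that adds training. Check any sessions run since, and take a sound reading whenever the chamber comes back from loan.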